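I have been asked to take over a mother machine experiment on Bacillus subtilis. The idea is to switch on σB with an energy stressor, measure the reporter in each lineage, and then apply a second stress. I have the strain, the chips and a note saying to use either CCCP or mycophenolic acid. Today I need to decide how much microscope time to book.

I should choose the compound first, and book a long run if it is mycophenolic acid. At 60 µg/ml, that drug needs some 190 minutes to bring the reporter halfway up, and the signal then holds. With 40 µM CCCP, halfway comes at some 20 minutes and the response fades. If I treated them as interchangeable, I could challenge cells too early and wrongly decide that priming does nothing.

So I need 10–12 hours for loaded cells to settle into exponential growth, then a pilot of at least 10 hours with mycophenolic acid alone, imaged every 10 minutes. I'll scale the mean trace from baseline (0) to maximum (1) and put the challenge where it stays flat above 0.9. My guess is six to eight hours, but that is extrapolated from one setup. With CCCP, I would have to pinpoint the peak instead.

I'll time the tubing with dye and switch pumps that much earlier. Each lineage's score will be its last four to six pre-challenge frames, averaged, minus its own baseline.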